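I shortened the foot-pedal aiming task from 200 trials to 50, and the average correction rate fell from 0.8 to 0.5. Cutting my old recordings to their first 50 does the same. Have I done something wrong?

No. Getting the same drop by cutting your old recordings shows that the shorter task is working like the old one, and that the change comes from which trials enter the estimate.

I assume you are regressing the change in error on the previous error, or something equivalent. That slope mixes two things. Early on, people are learning the pedal's mapping, and their large, gradually shrinking errors pull the estimate down. Once they have settled, it reflects how they handle their own scatter. With 200 trials the settled stretch dominates, while with 50 the early learning carries much more weight. The usual small-sample bias would push the rate up, so it doesn't explain your drop.

To check, plot signed error against trial number, then fit trials 1 to 50 and 151 to 200 of the old recordings separately. I would expect the late window to give 0.8 or more despite being equally short. People could also really change with practice, so simulate a learner with a fixed rate and your starting error and scatter. If it shows the same drop, you need no further explanation.

For correction of people's own errors, use only settled trials in both versions. For each person, take the robust mean of the last ten errors, add earlier trials one at a time, and keep the window with the narrowest 95% confidence interval. Run a robust regression there, with an intercept. The rule returns a window even if learning never finished, so check that its errors are flat and near zero. You can keep the 50 trials if your cut recordings then give about the same rates as the full ones. Otherwise, add practice or trials.

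The result is an index, since pure noise gives 1, so compare it with shuffled errors. If you need a literal fraction corrected, fit a state-space model with separate planning and execution noise to the settled trials, pooling across participants because these data are thin for individual estimates. If you can still change the task, you could add small random feedback shifts in a separate block and measure how much of each is corrected on the next trial, though that rate is not comparable with this one.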